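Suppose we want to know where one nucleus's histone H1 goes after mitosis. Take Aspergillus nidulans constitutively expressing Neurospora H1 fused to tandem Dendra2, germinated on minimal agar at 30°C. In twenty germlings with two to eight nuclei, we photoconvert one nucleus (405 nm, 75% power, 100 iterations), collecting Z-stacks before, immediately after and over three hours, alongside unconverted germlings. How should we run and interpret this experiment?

Photoconversion is irreversible and new Dendra2 is green, so red signal traces protein present during the pulse. Could we label other nuclei accidentally? Stray 405 nm light would do so at once, which our immediate Z-stack reveals, while unconverted germlings show any reddening caused by imaging. Serious light damage should delay mitosis relative to those controls. The foreign histone and its tag cannot turn red unaided. They could alter binding strength, so our rates belong to the fusion, but linker histones normally exchange on chromatin within minutes, and Aspergillus nuclear pores partly open at mitosis, so neither is needed to explain escape.

We therefore keep germlings that start with exactly one red nucleus and divide on schedule, image often enough to follow lineages, and measure background-corrected red fluorescence in every nucleus. Red confined to the two daughters means that the labelled H1 stayed with its lineage. Red appearing in other nuclei after mitosis, with a matching loss from the converted lineage, means that it was shared through the cytoplasm.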